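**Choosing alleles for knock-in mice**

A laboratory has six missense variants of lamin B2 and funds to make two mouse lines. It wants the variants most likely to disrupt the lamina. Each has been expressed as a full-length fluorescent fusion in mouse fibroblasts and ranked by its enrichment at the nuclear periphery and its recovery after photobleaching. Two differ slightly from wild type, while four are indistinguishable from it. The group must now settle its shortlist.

Dropping the four normal-looking variants could discard the most disruptive allele. Lamin B2 carries a farnesyl anchor, which may keep it peripheral and immobile even when it assembles badly. Both columns of the ranking would then err in the same direction, and the mice would be chosen on that error.

The essential remedy is to repeat the screen with and without the anchor. Build a second version of all six variants and of wild type, substituting serine for the CaaX cysteine. Express the fourteen constructs at comparable levels in the same fibroblast line. Measure each variant against the wild type that shares its CaaX status, because anchor removal alone reduces peripheral targeting.

Allow for gradual nuclear entry by scoring at both 24 and 48 hours. Examine roughly 200 cells per construct, assigning each to the nuclear or cytoplasmic class when that compartment holds at least 75% of the fluorescence. The rest are mixed.

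Next, photobleach the rim, nucleoplasm and cytoplasm separately, including free fluorescent protein for reference. Within each compartment, compare mobile fractions, given by (plateau − postbleach)/(prebleach − postbleach). Estimate diffusion coefficients as w²/(4t), where w is the radius of the bleached circle and t is the recovery half-time.

Then examine assembly outside cells, where endogenous lamins cannot assist. Hold purified protein at 0.1 mg/ml in physiological buffer for one hour and centrifuge for 20 minutes at 12,000 g. Compare its solubility with wild-type and nonpolymerizing controls, recognizing that a pellet may contain aggregates.

Only now rank the alleles. A variant that fails only without its anchor remains a candidate, although anchoring may also compensate in the animal. Cytoplasmic accumulation can indicate faulty import or faulty retention. Masking has slender support from a fly lamin and is unproven for B2, so let the paired measurements establish whether the shortlist needs changing.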